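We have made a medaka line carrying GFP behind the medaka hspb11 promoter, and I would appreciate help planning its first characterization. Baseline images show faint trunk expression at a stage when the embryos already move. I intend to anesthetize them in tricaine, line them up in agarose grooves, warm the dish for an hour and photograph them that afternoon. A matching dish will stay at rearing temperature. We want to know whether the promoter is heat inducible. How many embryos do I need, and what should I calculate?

Plan on 20–30 embryos per group, and add two groups that stay awake until imaging. In zebrafish, mild warming appears to induce the hspb11 reporter through extra muscle activity, and tricaine during the warm hour removes the response. If medaka behave similarly, your two dishes would look alike and you would wrongly call the promoter unresponsive. The zebrafish evidence is narrow and may not carry over, so let this design settle the question.

1. Divide stage-matched siblings into warmed and unwarmed groups without anesthetic, and warmed and unwarmed groups with it. The usual zebrafish dose is about 640 μM tricaine, but verify that your dose stops medaka moving.
2. Replace the grooves with small wells in which the embryos can wriggle.
3. Apply the heat. One hour at 37 °C is the zebrafish regimen and is only a starting point for medaka, which tolerate heat well. Watch whether the awake embryos become more active, and adjust the temperature if they do not.
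4. Rinse all groups into fresh medium at rearing temperature and wait 4–5 hours. Reserve extra embryos for a later reading in case your line is slower.
5. Immobilize the embryos now, orient them alike and measure the same trunk area in each.
6. Within each anesthetic condition, divide the warmed group's mean fluorescence by the unwarmed group's mean.

A ratio above one only in the awake pair suggests that warming acts through activity. Similar increases in both pairs mean that tricaine does not block your line under these conditions. If neither rises, revisit the temperature and timing before judging the promoter.

Should tricaine block the response, confirm the explanation with an independent way of preventing contraction. The block alone does not exclude other drug effects or a contribution from the heat shock factor Hsf1.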